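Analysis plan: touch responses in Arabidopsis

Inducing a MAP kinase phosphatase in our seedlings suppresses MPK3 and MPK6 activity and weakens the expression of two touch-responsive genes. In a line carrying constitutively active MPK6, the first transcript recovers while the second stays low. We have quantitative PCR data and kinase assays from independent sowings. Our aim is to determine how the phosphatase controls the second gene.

We will first silence MPK3 and MPK6 separately and compare both transcripts after touch, without inducing the phosphatase. Each knockdown must spare the other kinase to be included. This comparison takes priority because active MPK6 leaves MPK3 suppressed, so reading the failed rescue as independence from these kinases could discard a real branch.

Dependence of the first gene on MPK6 and the second on MPK3 will count as evidence of specialization. If neither knockdown affects the second gene, we will deplete both conditionally, since complete loss of both is embryo lethal. We will also check whether the phosphatase suppresses relatives such as MPK4 and include any that it does.

To test the shared regulator, we will silence the phosphatase while applying the inducer. Recovery would place the gene downstream of the phosphatase without identifying the kinase. Any implicated kinase will then be expressed in active form during induction to test mediation.

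We will favor a separate route if verified suppression of all affected kinases leaves the transcript unchanged, or their joint restoration fails. Interim reports will say only that MPK6 was insufficient.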